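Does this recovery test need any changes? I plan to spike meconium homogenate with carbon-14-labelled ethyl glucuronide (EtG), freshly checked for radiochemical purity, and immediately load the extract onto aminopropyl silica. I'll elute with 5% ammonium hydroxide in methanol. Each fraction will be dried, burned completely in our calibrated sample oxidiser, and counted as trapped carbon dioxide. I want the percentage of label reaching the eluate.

**Best answer**

People will ask about degraded tracer, but your purity check covers that. What caught my eye was an unselective recovery from dirty material, since accompanying substances can make a measurement read low. Small solutes in blood plasma, for example, suppress its digestion by a protease until they are dialysed away.

Your eluate will contain meconium interferences too. For LC-MS/MS, you would avoid them by eluting ethyl sulfate with ammonia in acetonitrile, washing with 1% formic acid in methanol, and collecting EtG at 3%.

But interfering compounds have to survive until detection. Combustion destroys the organic matrix, including pigments that could quench counting, and leaves the salts behind. Every fraction reaches the counter as carbon dioxide in the same trapping liquid. Keep your single elution, and divide the activity recovered by the activity added.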